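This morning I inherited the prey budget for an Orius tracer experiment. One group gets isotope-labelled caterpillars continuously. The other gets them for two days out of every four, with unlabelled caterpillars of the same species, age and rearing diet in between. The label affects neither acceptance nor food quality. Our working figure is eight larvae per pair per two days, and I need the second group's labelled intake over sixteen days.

Would these bugs eat less on labelled days? That happens when a much richer food, such as moth eggs, lets them ride out the intervals on reserves. Here the intervening meals are the same caterpillars, so both groups should be equally hungry throughout. Ordinary scaling by time is right. Four labelled periods at eight larvae each gives 32 per pair, half the continuous group's 64. I'll plan on half the label intake, rear enough to offer a surplus, and count leftovers at each change as usual.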